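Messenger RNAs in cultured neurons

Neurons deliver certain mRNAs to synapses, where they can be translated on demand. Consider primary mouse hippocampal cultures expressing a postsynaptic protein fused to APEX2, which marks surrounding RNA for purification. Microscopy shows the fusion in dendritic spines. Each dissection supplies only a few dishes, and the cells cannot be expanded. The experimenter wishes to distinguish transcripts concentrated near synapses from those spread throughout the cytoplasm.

When more cells are unavailable, each cell must supply more labeled RNA. The appropriate starting condition is therefore 5 mM biotin-aniline, ten times the probe concentration customary for proteins. Half an hour of loading at 37°C is followed by a 10-second exposure to 1 mM peroxide, after which cultures are promptly quenched and lysed.

Simply adding more of the standard probe, biotin-phenol, buys yield at the expense of location, because at 5 mM it recovers much more unrelated RNA. Concentrated biotin-aniline improves yield with no apparent cost of this kind, and causes little harm until peroxide is added.

These properties are known from HEK293T cells and need checking in neurons. Treat sister cultures with 0.5 and 5 mM, assess survival with probe alone, and measure recovery relative to input for a dendritic mRNA and a nuclear RNA. Adopt 5 mM if the neurons stay healthy, dendritic recovery increases and the dendritic-to-nuclear ratio is maintained. Since spines communicate with the cytosol, identify candidates against identically treated cytosolic APEX2 and confirm them by single-molecule FISH.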